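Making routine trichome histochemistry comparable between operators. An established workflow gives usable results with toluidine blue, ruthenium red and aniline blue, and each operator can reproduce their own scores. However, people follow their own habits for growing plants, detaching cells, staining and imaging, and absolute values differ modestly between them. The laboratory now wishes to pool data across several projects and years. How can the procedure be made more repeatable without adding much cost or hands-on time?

Agree on one short protocol and include a shared reference sample in every staining run. Since each operator is self-consistent, the differences are probably systematic offsets, which the protocol will shrink and the reference will let you correct.

Fix the steps that matter most. Specify plant age, leaf position and growth conditions, then chelator, agitation and isolation time, because chelators can extract pectin and rough handling can damage walls. Use shared, buffered dye stocks, similar amounts of trichomes, timed staining and a set number of washes. Staining in a small cell strainer makes timing easy, since all the cells leave the dye together. Choose values from whichever current routine is simplest, and fit them on one page.

Match the toluidine blue time to the detachment method, though. Vortexed Arabidopsis trichomes stain in five minutes, while gently stirred ones should get about an hour, probably because dye enters undamaged walls slowly. Check 5, 30, 60 and 120 minutes once, and adopt a time at which the purple fraction has levelled off in every group.

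For the reference, make a large wild-type preparation and store aliquots, for example in 70% ethanol. Check that it responds like fresh material with all three dyes, and overlap old and new batches whenever you replace it or a dye lot. If storage alters staining, use fresh wild type grown alongside each experiment. That control is worth including anyway, as it captures growth and isolation differences that stored aliquots miss.

Imaging and scoring are often the cheapest gains. Save presets for illumination, exposure and white balance, with automatic adjustments off. Find aniline blue fields in brightfield to limit bleaching. Measure the same cell region with a shared Fiji macro, or score blind against example photographs, using about 50 to 100 intact cells from each of three independent preparations.

Before switching, have everyone stain and image one split preparation, then score one common image set. Disagreement on the common images points to scoring, and additional disagreement on the split sample points to staining or imaging. If both agree, look at growth and isolation.

When pooling, keep raw images and values, report results relative to the reference, and include operator and run in the analysis. Have each person run their old and new methods side by side a few times, so that existing data can be linked too.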